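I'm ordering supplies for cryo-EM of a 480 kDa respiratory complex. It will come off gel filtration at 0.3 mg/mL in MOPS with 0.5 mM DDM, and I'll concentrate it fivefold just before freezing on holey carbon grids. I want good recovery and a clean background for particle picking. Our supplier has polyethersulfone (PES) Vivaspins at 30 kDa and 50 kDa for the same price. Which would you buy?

Most people would worry about losing protein through the looser membrane, but a 480 kDa complex is nearly ten times its rating. The subtler issue is that both filters look interchangeable for a second ingredient, since DDM micelles, at about 70 kDa, exceed both ratings. Nominal limits don't dependably describe what happens to additives, and two filters that recover a product equally well can deliver it in quite different solutions.

For you, that difference is the number of empty micelles in the ice. Choosing the tighter membrane for safety would roughly triple free DDM, to about 1.6 mM. That could lower contrast and clutter your picking, and you might spend microscope time blaming the grids.

Buy the 50 kDa units. Detergent retention depends on the particular device and starting concentration, and isn't predicted by comparing micelle mass with cutoff. DDM near 0.5 mM passes 50 kDa PES essentially freely, whereas it accumulates in 30 kDa PES. It also accumulates in 50 kDa regenerated cellulose, so don't accept a substitute on cutoff alone.

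The cause is unknown and the evidence limited, so test one unit with buffer, concentrating fivefold and assaying feed, retentate and filtrate. The amounts should balance, and the retentate should stay near 0.5 mM. If you can spare some complex, assay that too, remembering that its bound detergent stays with it in either device.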